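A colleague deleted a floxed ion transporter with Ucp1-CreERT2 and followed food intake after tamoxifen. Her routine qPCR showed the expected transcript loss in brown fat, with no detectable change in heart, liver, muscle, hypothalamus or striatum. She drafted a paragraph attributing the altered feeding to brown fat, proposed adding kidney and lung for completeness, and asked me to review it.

Such clean panels arise whenever recombination outside fat is absent, unsampled or diluted by neighboring cells. This driver can recombine in a small fraction of choroid plexus cells, which adding kidney and lung would never reveal. The evidence is thin, so she should survey an identically induced Rosa26-tdTomato cross, keeping the ventricles intact, and then test each labeled site for her own deleted allele. Meanwhile, she should list the tissues tested and write, "Reporter recombination has been described in the choroid plexus with this line, a site we did not examine."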